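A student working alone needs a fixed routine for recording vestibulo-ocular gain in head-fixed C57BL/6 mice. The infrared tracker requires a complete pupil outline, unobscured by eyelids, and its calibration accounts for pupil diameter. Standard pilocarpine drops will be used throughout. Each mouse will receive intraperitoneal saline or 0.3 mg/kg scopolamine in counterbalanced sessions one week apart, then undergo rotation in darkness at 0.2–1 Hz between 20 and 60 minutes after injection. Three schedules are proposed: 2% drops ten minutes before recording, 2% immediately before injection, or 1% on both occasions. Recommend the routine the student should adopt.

Pilocarpine is used in mouse eye tracking because the pupil otherwise widens in darkness until the eyelids hide its edge. It works by stimulating muscarinic receptors on the iris sphincter, and the usual concentrations and timings assume that those receptors are free. That holds after saline. Scopolamine, however, is a high-affinity antagonist at the same receptors, reaches the iris after intraperitoneal injection, and can be expected to dilate the pupil at 0.3 mg/kg throughout the recording window.

All three schedules face this problem. Drops given before injection may constrict the pupil initially, but pilocarpine binds reversibly and can be displaced as scopolamine arrives. Drops ten minutes before recording meet receptors that are already blocked, and splitting the dose combines both weaknesses. Topical delivery gives a high local concentration, so some constriction might survive, but it cannot be assumed to last forty minutes. Physostigmine offers no clean escape, since it ultimately depends on the same receptors and could oppose the treatment if absorbed.

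The diameter calibration corrects for changes in pupil size only while a complete outline is visible. Once the lids cover the margin, frames would be lost mainly in scopolamine sessions, and perhaps mainly at large eye excursions, which could bias gain as well as reduce the yield. Counterbalancing cannot remove a loss tied to treatment. Carryover is of little concern, because a week is ample for both drugs to clear.

The student should therefore adopt no schedule until it has been tried under scopolamine. A few mice should receive the full dose, followed by 2% pilocarpine ten minutes before recording, which places fresh agonist nearest the measurement, and be rotated in darkness until sixty minutes after injection. If the outline stays complete across the full range of eye positions, that routine can be fixed for both conditions. If it does not, the student should stop adjusting drops and record both conditions by a method independent of the pupil, such as a small implanted eye magnet with a field sensor.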